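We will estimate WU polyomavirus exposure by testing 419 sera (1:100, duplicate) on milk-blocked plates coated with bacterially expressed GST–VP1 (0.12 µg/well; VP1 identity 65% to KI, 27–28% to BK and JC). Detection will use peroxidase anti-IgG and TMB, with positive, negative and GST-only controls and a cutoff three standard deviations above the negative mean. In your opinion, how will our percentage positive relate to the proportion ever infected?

Let's draw one well. The colour tells us how much IgG stayed behind, whether it bound VP1, GST, a bacterial contaminant or the milk. Now imagine that nobody had ever caught WU. Tag and background binding would give similar signals in the fusion and GST-only wells, so comparing the two for each serum would remove most of it. What could remain is antibody raised against a related virus.

How much might that contribute? BK and JC infections are common, but at 27–28% identity we expect very few shared surface patches. KI, at 65%, is the more serious candidate. However, conserved residues lie disproportionately in the folded core, while antibodies from natural infection mostly recognise the variable outer loops. To inflate our percentage substantially, KI antibodies would have to cross the cutoff in many people who never had WU. We would then see WU signals tracking KI signals and disappearing after preincubation with KI VP1. A few sera may behave that way, but we wouldn't expect most to.

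We can also lose true positives. Antibody may wane, very recent infections may not yet have produced IgG, and bacterial VP1 may lack some epitopes of the complete capsid. Still, GST–VP1 generally forms pentamers that display the main loops, and polyomavirus antibodies tend to persist, so the loss should be modest, provided our cutoff comes from truly negative sera.

So we should expect our percentage positive to be a reasonable estimate of the proportion ever infected in this group, probably a little low. We should report infants separately if any are included, because their IgG may be maternal. Competing a subset with soluble WU and KI VP1 would confirm specificity, and we expect WU to remove the signal while KI leaves it largely intact.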